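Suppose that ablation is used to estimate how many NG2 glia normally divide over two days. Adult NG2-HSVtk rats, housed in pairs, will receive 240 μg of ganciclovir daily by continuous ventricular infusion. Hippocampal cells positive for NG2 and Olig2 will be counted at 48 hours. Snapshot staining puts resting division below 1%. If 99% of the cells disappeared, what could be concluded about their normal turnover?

This method measures a behaviour by destroying the cells that show it. It gives a baseline only if the remaining cells carry on as before. Where cells multiply to make good a local shortage, the measurement creates the very behaviour it is counting, and a long exposure accumulates all those induced events.

NG2 glia divide when their neighbours are lost. The first deaths probably draw resting cells into division, whereupon they die and draw in others. Reading a 99% loss as 99% normal turnover would grossly overstate the resting rate, and might lead the investigator to discard perfectly good snapshot staining.

Near-complete ablation is in fact what should be predicted. This regimen can take about 85% of hippocampal NG2 glia within a day and over 99% within two, despite their slow division at rest. The supposed result would show efficient ablation, but would neither measure normal turnover nor prove that every dead cell had divided.

To estimate turnover, give BrdU for two days to rats receiving vehicle. To test recruitment, give it during ganciclovir infusion and sample within the first day, while cells remain. If recruitment is occurring, labelling should exceed that in time-matched controls. Findings differ among laboratories, so confirm the one-day and two-day losses in the colony being used.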